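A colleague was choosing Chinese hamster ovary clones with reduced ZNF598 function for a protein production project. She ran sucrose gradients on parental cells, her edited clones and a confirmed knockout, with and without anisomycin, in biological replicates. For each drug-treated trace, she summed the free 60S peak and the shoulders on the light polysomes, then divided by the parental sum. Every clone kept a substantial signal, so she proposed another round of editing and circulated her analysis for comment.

The gradients should be reanalysed before any more editing. Her sum includes halfmers, the shoulders formed by mRNAs with an additional 40S subunit. In human cells these survive ZNF598 deletion under anisomycin, so even a null clone could look partly active. Her own knockout trace will show whether hamster cells behave similarly.

The sum also omits two informative pools. ZNF598 loss suppresses the fall in polysomes and the rise in 80S, as well as the rise in 60S.

She should convert those three areas to fractions of total ribosomal absorbance and tabulate halfmers on their own. With Δ defined as the drug-treated fraction minus the matched unstressed fraction, each pool gives inhibition as 100 × (Δparent − Δclone)/(Δparent − Δknockout). She can average the pools for which parent and knockout differ clearly beyond replicate scatter. Halfmers cannot be rescued by this scaling if their denominator is nearly zero.

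The composite is unvalidated in hamster cells, so the pools should agree before she trusts it. She should also inspect unstressed profiles, since a clone that loads fewer ribosomes could appear inhibited.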